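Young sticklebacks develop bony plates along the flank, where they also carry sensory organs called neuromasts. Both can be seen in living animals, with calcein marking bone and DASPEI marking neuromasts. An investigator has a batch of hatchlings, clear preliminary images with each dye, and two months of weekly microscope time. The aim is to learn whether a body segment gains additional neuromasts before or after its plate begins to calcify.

Begin with what an image records. On average,

neuromasts seen = neuromasts present × probability of detection.

Changes in the count reflect development only if that probability stays steady. Staining everyone weekly makes age and exposure number rise together, and repeated DASPEI is reported to make labelling unreliable. Falling detection would delay first sightings and mimic the normal disappearance from view of each plate's original neuromast. Clear preliminary images say nothing about later exposures.

The size of the effect is unknown, so it cannot be corrected arithmetically. Instead, hold exposure number constant at one DASPEI bath per fish. Calcein tolerates about two months of weekly use, so plates can still be followed individually. The procedure follows from these two facts.

1. Form two cohorts. From 40 fish, keep eight for plate histories and use four fresh ones weekly for eight weeks.
2. Separate the eight into individual containers one week after hatching. Image them weekly under light anaesthesia after 10 minutes in 0.2% calcein and two washes, without DASPEI.
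3. Treat each fresh fish with calcein and, one or two days afterwards, 0.025% DASPEI for 15 minutes. Rinse, image and withdraw it. Try FITC and Texas Red filters, verifying them on your microscope.
4. Use the plate histories to pace sampling from 6–7 mm hatchlings through complete plating. Measure length, but order animals by plate number, since size at onset varies.
5. Score every segment for any calcification and for absent, midline-only or off-midline neuromasts. Take the midline from the plate ridge or nearby neuromasts, as it runs above the horizontal myoseptum near the pectoral fin.
6. Tabulate one score against the other. In completely plated populations, expect off-midline neuromasts on most plated posterior segments and almost no unplated ones.

This reconstructs a sequence across animals without proving cause. Its premise is also thinly supported, with mixed results between laboratories. Test it locally by comparing restained fish with stage-matched, previously unstained siblings throughout your intended schedule.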